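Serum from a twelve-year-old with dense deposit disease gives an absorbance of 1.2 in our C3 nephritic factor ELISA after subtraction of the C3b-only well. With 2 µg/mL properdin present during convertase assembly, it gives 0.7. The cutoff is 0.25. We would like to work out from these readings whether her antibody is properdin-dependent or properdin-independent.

Test whether her serum stabilizes convertases with and without properdin blockade. Independent antibodies work both ways, dependent ones only unblocked, and inhibited ones only blocked.

To see why binding cannot decide, model absorbance at properdin concentration P as A = A₀/(1 + P/IC50), with half the binding lost at IC50. Starting from 1.2, the reading at 2 µg/mL exceeds 0.25 whenever IC50 exceeds about 0.5 µg/mL. Thus even very properdin-sensitive antibodies stay positive. The drop cannot decide either, since independent antibodies also lose signal. Support the functional assignment with a properdin titration against functionally typed references, because no IC50 threshold is validated.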